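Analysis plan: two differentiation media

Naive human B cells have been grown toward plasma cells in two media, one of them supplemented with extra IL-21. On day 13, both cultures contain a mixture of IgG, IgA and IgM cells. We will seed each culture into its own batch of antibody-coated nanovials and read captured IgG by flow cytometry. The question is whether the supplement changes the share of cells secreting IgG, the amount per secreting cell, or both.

The customary approach is to load on ice, wash well and incubate until the signal is strong. However, cold cells still leak some IgG, which nearby nanovials capture beyond the reach of washing. The more productive culture would thus gain more false positives, while a long incubation could conceal its higher output per cell by exhausting capture sites.

Both arms will instead follow this order:

1. Supplement 250,000 chilled cells with unconjugated anti-IgG to a final 25 µg/mL, to mop up released antibody.
2. Transfer them, unwashed, onto 350,000 nanovials, dilute with 1 mL of cold, biotin-free medium and hold for an hour on ice.
3. Strain and rinse twice while cold, so that no soluble competitor enters the secretion period.
4. Incubate for 30 minutes at 37 °C, then chill and stain.

We will report the positive fraction and the median intensity of positives, using each arm's IgM and IgA cells to set its gate. Little evidence exists on how much blocking helps, so an unblocked aliquot of each culture will show whether it reduces background without eroding the bright population.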